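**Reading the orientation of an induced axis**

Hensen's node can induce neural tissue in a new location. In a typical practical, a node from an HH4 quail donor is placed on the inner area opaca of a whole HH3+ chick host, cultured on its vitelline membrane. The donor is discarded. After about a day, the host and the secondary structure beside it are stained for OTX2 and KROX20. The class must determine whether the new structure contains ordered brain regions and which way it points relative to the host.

Orientation is read directly from the positions of the markers. OTX2 identifies prospective forebrain and midbrain, while KROX20 identifies part of the hindbrain.

This reading needs more care when the tissue being cultured is the embryo from which the node and streak were removed. An open midline slot, combined with loose confinement, lets the halves of its neural plate collide and protrude backwards, so that the markers can change places mechanically. Those preparations require the cut edges to be brought together and enclosed by a close barrier of membrane burns. In this practical, the only embryo with an excision is the discarded donor. Both the host neural plate and the epiblast responding to the graft are continuous sheets, so ordinary culture and scoring apply.

First, consult the photograph taken at grafting to establish the graft position and the host axis. Check that the host has developed normally, with OTX2 ahead of KROX20. This provides an internal control for culture and staining.

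Second, confirm that the secondary structure is separate from the host brain. Score fused structures separately, because they may include cells recruited from the host neural plate.

Third, identify donor cells with the quail-specific antibody QCPN, using sections where necessary. Neural expression in chick cells indicates induction, whereas expression in quail cells reflects differentiation of the graft. A neural marker such as SOX2 helps here, since OTX2 is also expressed outside neural tissue.

Fourth, record which regional markers appear. Where both are present, draw an arrow from the KROX20 domain to the centre of the OTX2 domain and measure its angle to the host axis. A structure with only one marker cannot be oriented in this way.

Finally, report the outcomes for all grafts, including failures. A secondary axis pointing opposite to the host can be recorded as such, although its direction alone does not reveal which signals oriented it.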